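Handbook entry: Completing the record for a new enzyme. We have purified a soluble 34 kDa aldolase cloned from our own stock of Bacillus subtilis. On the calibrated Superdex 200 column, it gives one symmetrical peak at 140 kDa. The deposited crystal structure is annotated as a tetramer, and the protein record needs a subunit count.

Record "apparent mass 140 kDa, stoichiometry provisional" until you have a mass that does not depend on shape. Elution tracks hydrodynamic size, so a compact or dissociating hexamer can appear where a tetramer should.

1. Align your clone's sequence with the crystallised one. Strains differ, and one cysteine can change the assembly.
2. Run SDS-PAGE with and without reductant, because disulfide-linked dimers can build larger complexes. If they appear, compare native masses with and without DTT.
3. Weigh individual species by mass photometry near 100 nM and native mass spectrometry in volatile buffer at roughly 0.2–40 µM. These separate 136 kDa from 204 kDa, although photometry may miss the monomer.
4. Vary the concentration and the time after dilution. Shifting proportions indicate equilibrium, while fixed proportions of coexisting species suggest covalent or kinetic trapping.
5. Check that the methods agree at comparable concentrations. Report each species with its concentration, buffer, redox state and sequence variant, since the answer may depend on all four.

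The tetramer may well survive these checks.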